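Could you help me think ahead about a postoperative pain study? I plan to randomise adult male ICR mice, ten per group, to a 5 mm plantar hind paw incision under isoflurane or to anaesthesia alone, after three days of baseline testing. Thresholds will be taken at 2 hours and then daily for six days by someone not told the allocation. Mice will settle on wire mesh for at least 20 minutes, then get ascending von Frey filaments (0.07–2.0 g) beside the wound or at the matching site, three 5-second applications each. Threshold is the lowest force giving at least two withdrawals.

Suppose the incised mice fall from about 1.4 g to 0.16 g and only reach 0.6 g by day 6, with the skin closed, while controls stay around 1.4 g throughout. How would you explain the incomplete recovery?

A threshold of 0.6 g represents substantial recovery from 0.16 g. Filament forces are spaced roughly logarithmically, and on that scale about 60% of the deficit has resolved. The remaining gap is about two filament steps in a standard set.

Repeated testing could itself lower thresholds through irritation or learned withdrawal. To explain the gap, it would have to more than halve them, yet identically tested controls remain at 1.4 g. An effect confined to injured skin is not strictly excluded, but brief daily probing is a small insult compared with an incision, and thresholds are rising despite it.

Infection, wound reopening or an irritating suture could also prolong sensitivity. Such complications would have to affect much of the group, which is unlikely with closed wounds and an improving course. Inspection for swelling or discharge would identify the occasional affected mouse.

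The likeliest explanation is therefore ordinary residual mechanical hypersensitivity from the incision. The skin surface closes before the underlying tissue finishes repairing, and inflammatory mediators and nerve growth factor can keep nearby nociceptors sensitised. Increased spinal excitability may contribute, although testing beside the wound cannot separate peripheral from central mechanisms. Partial recovery on day 6 is compatible with this model and does not imply chronic pain or neuropathy. Thresholds will probably approach baseline over roughly another week or two, so extending testing to days 14–21 would establish when recovery is complete.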